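A worm geneticist would naturally assume that the neuronal rab-3 promoter confines gene silencing to neurons. Yet its transgenes can switch on in the intestine as adults age, so a change in lifespan attributed to the nervous system might come from the gut.

A pharmacologist puts similar trust in Nb37, a sensor for the signalling protein Gs. It also responds, directly or otherwise, when the related Gq/11 proteins are activated, so receptors that engage both seem to give too much Gs activity. The mechanisms differ, but each tool covers more than its name promises.

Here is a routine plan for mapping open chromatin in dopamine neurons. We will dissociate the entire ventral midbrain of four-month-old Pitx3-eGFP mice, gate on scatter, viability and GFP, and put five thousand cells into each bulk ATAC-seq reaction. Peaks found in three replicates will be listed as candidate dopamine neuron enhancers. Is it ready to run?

Ask how many of those gates establish identity. Only one does, and anything else passing it will contribute signal in the target's name. Our equivalent of the gut, or of Gq/11, is a set of Pitx3-positive neurons with little dopamine transporter, Dat. About half lack dopamine machinery, so enhancers from apparently glutamatergic or GABAergic cells would enter our list.

Neither analogy tells you that preparation magnifies the error. On limited evidence, Dat-low cells can be one labelled cell in ten in the brain and over half after sorting. Checking tissue alone would falsely reassure us.

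So amend the plan. Require a Dat-Cre-driven red reporter alongside GFP, and state that the map covers classical, Dat-high neurons. Before making libraries, count Th and Dat in individual sorted cells, and set those counts against sections from equally old mice, right across the midline.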